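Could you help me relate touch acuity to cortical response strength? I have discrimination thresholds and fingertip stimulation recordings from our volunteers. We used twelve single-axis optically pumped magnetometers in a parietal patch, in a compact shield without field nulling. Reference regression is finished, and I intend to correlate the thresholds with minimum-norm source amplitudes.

Apply first-order homogeneous field correction provisionally before extracting amplitudes, because interference that regression missed could blur your correlation. Stack the unit sensor orientations as N (12 × 3), multiply both recordings and lead fields by I − N pinv(N), and invert at rank nine.

Your traces may halve while becoming cleaner, so judge by signal-to-noise ratio: the absolute baseline-subtracted peak mean divided by the baseline standard deviation. Benefit isn't guaranteed, so process identical trials both ways. Use the corrected amplitudes if that ratio rises across volunteers and maxima sit near the central sulcus.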